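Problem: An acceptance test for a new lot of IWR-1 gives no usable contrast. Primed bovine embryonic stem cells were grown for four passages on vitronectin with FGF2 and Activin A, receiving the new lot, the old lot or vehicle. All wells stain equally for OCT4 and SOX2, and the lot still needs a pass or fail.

Uniform staining arises when the inhibitor has little to oppose. These cells need IWR-1 on mouse feeders, which probably supply WNT, but can keep both markers without it for at least four passages in your system.

Repeat for four to five passages with vehicle, 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, and both compounds, testing each lot. CHIR99021 alone should remove the markers, and active IWR-1 should preserve them. Experience varies among labs, so confirm rescue with the old lot first, and recheck whenever culture conditions change.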